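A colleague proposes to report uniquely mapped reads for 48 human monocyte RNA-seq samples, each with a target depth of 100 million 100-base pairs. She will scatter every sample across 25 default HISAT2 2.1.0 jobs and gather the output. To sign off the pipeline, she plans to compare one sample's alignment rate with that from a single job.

A quick sign-off would declare the two routes equivalent when they disagree about the very reads being reported. Scattering relabels some multimappers as unique, adding 1–2% to the unique total and cutting secondary alignments by up to roughly a tenth. Her test would pass regardless, since the rate shifts by less than 0.1 percentage point. The added reads should not be presented as improved accuracy.

She should instead compare unique reads, secondary alignments, positions and her final report for a typical sample. Both routes need matching version, index, options and threads per process, and a second single-job run should supply the noise level. Scattering is acceptable if discrepancies sit within that noise or have no practical consequence.

If they are larger, she can repeat the exercise with `--no-temp-splicesite` and one vetted junction file throughout, although its success is not established. She must then inspect spliced reads against the original single job, since both routes could lose unlisted junctions. Any important remaining discrepancy or loss should send her to one default job per sample.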